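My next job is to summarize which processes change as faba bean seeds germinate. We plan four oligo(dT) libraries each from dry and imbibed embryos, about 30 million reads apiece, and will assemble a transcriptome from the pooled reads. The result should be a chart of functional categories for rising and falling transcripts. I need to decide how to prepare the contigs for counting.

An assembler builds whatever it is given, so my reference won't be limited to the molecules I care about. An impurity represented by many entries can imitate a coordinated programme whenever its amount changes.

Leftover rRNA could assemble into several contigs here. Even a genome annotation can have this trouble: soybean Wm82.a2 treats dozens of ribosomal DNA pieces as genes, and they can slip through routine filters to occupy up to about a third of one side of a list. Uneven carryover is the suspected reason. For faba bean this is only a suspicion, but if imbibed samples retain more rRNA, I could invent a group of germination genes and distort every percentage.

So I'll search all contigs against nuclear and organellar rRNAs before trusting any protein label, starting at 90% identity over 100 bases. I'll compare rRNA read fractions between the stages and set matching contigs aside before normalizing. Ribosomal protein transcripts stay, as their own category of real mRNAs. I'll count hits with and without the rRNA contigs, and draw the chart from the cleaned set.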